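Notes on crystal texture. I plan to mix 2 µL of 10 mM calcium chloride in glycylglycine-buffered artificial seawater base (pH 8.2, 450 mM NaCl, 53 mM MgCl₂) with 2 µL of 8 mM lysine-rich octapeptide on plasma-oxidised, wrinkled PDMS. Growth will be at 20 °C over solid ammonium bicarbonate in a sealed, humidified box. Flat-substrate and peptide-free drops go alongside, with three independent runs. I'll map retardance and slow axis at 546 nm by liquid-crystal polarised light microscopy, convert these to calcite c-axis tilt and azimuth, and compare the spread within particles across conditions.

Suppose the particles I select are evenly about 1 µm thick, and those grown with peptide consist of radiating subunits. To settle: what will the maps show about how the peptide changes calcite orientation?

The conversion to tilt depends on both the optics and the identity of the mineral. One concern is that retardance could exceed half a wave, 273 nm, and fold back to a misleading value. Calcite's birefringence of about 0.17 gives at most roughly 170 nm through 1 µm, so your particles are safely in range, and their even thickness helps.

The larger concern is whether they are calcite. Your mixed drop contains 5 mM calcium and 26.5 mM magnesium, a ratio above five. At that ratio and 20 °C, magnesium strongly inhibits calcite growth and favours aragonite, which commonly forms radiating bundles and spherulites. Ammonium bicarbonate diffusion can also yield magnesian calcite, often through an amorphous precursor, and the peptide or surface could shift the balance. Radiating subunits therefore don't identify the phase, but aragonite is a leading candidate, and your controls need not share the same polymorph.

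The maps would not warn you. Aragonite is optically negative and nearly uniaxial, with a birefringence of about 0.155, so it would convert into perfectly plausible calcite angles. An aragonite needle lying flat would read as calcite with its c-axis roughly 20° out of plane. A change in polymorph or growth habit could then pass for the peptide reorienting calcite.

I expect the peptide particles to show a fanning slow axis, with more azimuthal spread than any single-crystal controls, but that alone won't tell you how the peptide changes calcite orientation. Run Raman microscopy on the mapped particles in every condition, looking for aragonite near 206 cm⁻¹ with a doublet around 701–705, versus calcite near 282 and 712, shifted upwards by magnesium. Compare orientation only within a confirmed phase, taking the c-axis projection as perpendicular to the slow axis. If the particles are aragonite and calcite is your question, repeat with much less magnesium.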